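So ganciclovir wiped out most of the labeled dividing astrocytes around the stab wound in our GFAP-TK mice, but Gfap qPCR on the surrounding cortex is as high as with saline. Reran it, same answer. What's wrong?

Probably nothing is wrong with the qPCR or the ablation. Gfap mRNA reflects how reactive astrocytes are as well as how many remain. Ganciclovir kills dividing TK-expressing cells, which are only a minority of the reactive astrocytes around a stab wound. The nondividing ones survive, and the extra inflammation and barrier leakage after ablation can push their Gfap higher.

Two other things could contribute:

- Your sample may be too wide, so reactive cortex swamps a narrow depleted zone. Staining would show a gap beside the track with a bright rim outside it. Analyze the inner and outer zones separately.
- Astrocytes may have refilled the area, especially if dosing ended well before harvest. A single early label would miss cells that divided later. If density has recovered, harvest at the end of dosing and keep ganciclovir coverage continuous through the first week.

The quickest way to separate these is to count cells in any sections you have left:

- Stain for Sox9, GFAP and your proliferation label. Sox9 gives countable nuclei, whereas GFAP area grows with hypertrophy. Confirm identity with Aldh1l1 on adjacent sections.
- Count total and labeled astrocytes per square millimeter in 100 µm bins out to about 500 µm. Measure from the wound edge, since ablation can enlarge the cavity.
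- Score three to five sections per mouse blind, with the mouse as your n.

Fewer astrocytes with brighter GFAP supports compensation by survivors, while loss confined to the first bin or two points to dilution. Normal density means either refilling or that the dividing pool was too small to dent the total, and an earlier harvest will distinguish those.

If you need an RNA readout, use Gfap RNAscope with an astrocyte marker and score signal per cell. Otherwise, report the loss of dividing astrocytes as your validation, ideally alongside injured nontransgenic mice given ganciclovir, and present the qPCR as a measure of overall gliosis.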